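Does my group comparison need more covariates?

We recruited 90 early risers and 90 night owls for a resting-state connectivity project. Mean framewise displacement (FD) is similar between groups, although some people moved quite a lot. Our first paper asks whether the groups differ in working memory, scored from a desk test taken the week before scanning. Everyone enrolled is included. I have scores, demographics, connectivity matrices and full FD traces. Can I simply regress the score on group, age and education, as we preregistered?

Best answer: Yes, run the model you preregistered.

In an imaging cohort, the time to look harder at motion is when the quantity being analyzed comes from the images. Head movement alters the fMRI signal, and two groups with equal mean FD can still differ in how abrupt, rapid or persistent their movements are. A connectivity difference could then partly reflect those patterns, even with mean FD in the model.

Your outcome, however, was recorded at a desk a week before anyone entered the scanner. Nothing a participant's head did during the scan could have introduced error into that score. You also kept everyone, so scan quality has not determined who is in the sample. Adding motion covariates would remove no imaging artifact, and it could remove real variation in memory if restless people tend to score differently.

Fit score against group, age and education, inspect the residuals, and report the group coefficient with its confidence interval. Describe it as an association, since people were not assigned their sleep preferences.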